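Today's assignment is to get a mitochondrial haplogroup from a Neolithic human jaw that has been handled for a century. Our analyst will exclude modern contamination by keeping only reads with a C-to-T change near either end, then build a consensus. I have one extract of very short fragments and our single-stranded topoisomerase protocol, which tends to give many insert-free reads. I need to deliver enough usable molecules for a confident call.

I should build this library with a dSpacer in the first adaptor and keep uracil-DNA glycosylase (UDG) and APE 1 out of it. The haplogroup depends on reads passing a damage filter, so preserving damage matters more than removing every last adaptor dimer.

Digesting a uracil-containing adaptor would clear the dimers, but it would also attack the very molecules our analyst wants. Although the strand has been copied by then, topoisomerase joins the second adaptor to the original, and the copy remains unfinished until fill-in. Such a library can lose its 3′ C-to-T signal while retaining 5′ damage and ordinary yield, insert size and mapping rate. One of the filter's two ways of recognising an old molecule would be largely gone.

These are my steps.

1. I will order a short, HPLC-purified, 5′-phosphorylated first adaptor with dSpacer, a stable abasic analogue, replacing the uracil near its 5′ end. Purity counts, probably because topoisomerase turns unphosphorylated contaminants into dimers.
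2. I will try a dilution series of expendable DNA, since dSpacer is less effective than digestion at very low input. A blank will check the reported suppression without APE 1.
3. Keeping some jaw extract in reserve, I will ligate the adaptor, copy with Taq, attach the second adaptor and purify.
4. I will fill the nick in the PCR mix at 72°C for five minutes, then denature and amplify with a uracil-tolerant polymerase.
5. I will sequence a little and plot substitutions from each end separately. Both should show rising C-to-T. I should not expect 3′ G-to-A, which belongs to double-stranded preparations.
6. Only then will I request deep sequencing for filtering and consensus calling.

The evidence for this signal loss is narrow and the asymmetry is unexplained. If we ever want digestion for such work, I will first compare treated and untreated aliquots of a less precious extract.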